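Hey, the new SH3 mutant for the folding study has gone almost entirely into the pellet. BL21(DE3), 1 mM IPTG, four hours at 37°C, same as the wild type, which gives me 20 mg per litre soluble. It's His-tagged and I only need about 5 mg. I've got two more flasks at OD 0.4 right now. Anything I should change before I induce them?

Yes, cool them first. Move both flasks to 18°C now, give them 20 to 30 minutes, then induce at OD 0.6 to 0.8 with 0.1 to 0.2 mM IPTG and leave them overnight. The mutant is probably destabilised, and slower, cooler expression helps it fold. Room temperature is worth using if no chilled shaker is free.

Tomorrow, lyse cold and run supernatant and pellet on a gel. Try the nickel column even if the soluble band is faint, since you only need 5 mg.

Keep the pellet you already have, too, because SH3 domains usually refold well. Dissolve it in 6 M guanidine at pH 8, spin, bind to nickel resin, then wash and elute in 8 M urea with imidazole. Dialyse cold at about 0.1 mg/mL, gel filter and check folding by CD.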